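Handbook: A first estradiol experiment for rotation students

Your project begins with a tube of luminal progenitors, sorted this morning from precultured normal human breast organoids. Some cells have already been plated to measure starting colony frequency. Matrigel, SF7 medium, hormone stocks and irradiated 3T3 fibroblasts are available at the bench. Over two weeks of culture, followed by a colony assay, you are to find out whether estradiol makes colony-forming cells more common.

1. Reserve the fibroblasts for the colony assay. Adding them to gels seems helpful, but they enrich progenitors about as much as estradiol does, leaving little hormone effect to see.
2. Put 50,000 progenitors on 50 µL of growth factor-reduced Matrigel in each 96-well culture. This density lets them survive unaccompanied. Use phenol red-free materials to limit estrogenic background.
3. Give seven days of SF7 with 100 µg/mL bovine pituitary extract to establish growth.
4. Withdraw the extract and apply ethanol, 10 nM estradiol, 500 nM fulvestrant or both drugs for seven days. Fulvestrant shows whether a gain needs the receptor.
5. Dissociate, replate identically on feeders, and divide colonies by epithelial cells plated so that arms are comparable.
6. Verify signaling in spare gels, using 48 hours in 5% charcoal-stripped serum medium before 24 hours of estradiol or ethanol. Read H19, ESR1, PGR and GREB1 together, and consider resampling on treatment day seven. PGR commonly increases, but static PGR and TFF1 alone don't mean failure.
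7. Check that ethanol wells remain near input and estradiol exceeds them, because evidence is limited and other groups get mixed outcomes.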